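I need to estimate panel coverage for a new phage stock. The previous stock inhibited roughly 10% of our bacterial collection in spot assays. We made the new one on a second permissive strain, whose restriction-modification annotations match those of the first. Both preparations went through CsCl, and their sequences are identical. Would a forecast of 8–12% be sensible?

That interval is much too tight. A different propagation host can take coverage from around 10% to as much as 70%, although it may also leave it unchanged or reduce it. None of your checks excludes host-dependent DNA modification. Look for other phages grown on those two strains and centre your estimate on their shift. Lacking those, allow for severalfold change, because the evidence is too sparse to supply a general factor. Then settle it by spotting both stocks side by side at matched titre, with three replicates, recording clear and turbid zones separately.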